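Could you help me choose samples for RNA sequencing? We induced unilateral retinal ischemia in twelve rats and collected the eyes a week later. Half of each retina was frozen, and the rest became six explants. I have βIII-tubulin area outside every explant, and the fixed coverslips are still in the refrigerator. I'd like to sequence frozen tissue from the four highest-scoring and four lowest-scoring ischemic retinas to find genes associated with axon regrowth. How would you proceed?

Verify the ranking before you thaw anything. Ischemia drives Müller glia and astrocytes out of explants, and some stain for βIII-tubulin. Your top retinas might just have the most migration, in which case you would mistake glial genes for regrowth genes.

First, restain the coverslips for GFAP and nuclei, and have a colleague code them. Around each whole explant, count the thin, uninterrupted tubulin fibers that cross a line 200 µm out and are themselves GFAP-negative. Use confocal stacks wherever a fiber rides on a glial process, so that you keep real axons.

Next, average the attached explants for each retina and select your extremes from those means. Also record outside GFAP area divided by explant area, to see whether your chosen groups differ in migration too.

I can't predict how much of your original signal is glial. Divide it into axonal, glial, and uncertain portions, and check whether axonal area agrees with the counts, both with and without the uncertain portion.

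Then sequence, remembering that any hits concern growth in culture and still need testing in animals.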